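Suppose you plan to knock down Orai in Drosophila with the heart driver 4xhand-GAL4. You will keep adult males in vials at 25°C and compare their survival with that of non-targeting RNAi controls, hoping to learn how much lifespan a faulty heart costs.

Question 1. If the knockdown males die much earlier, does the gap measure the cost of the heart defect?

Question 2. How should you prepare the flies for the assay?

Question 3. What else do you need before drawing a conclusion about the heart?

Answer 1. No, it overstates it. This knockdown also leaves many adults with blistered or torn wings, and carrying those wings causes much of the early death in males.

Answer 2. Remove the wings from both knockdown and control flies on the day of eclosion. Expect the deficit to shrink by more than half.

Answer 3. You need a second driver, because clipping does not prove that the remainder is cardiac. Repeat the clipped assay with tinC-GAL4, which spares the wings, and measure each deficit against clipped controls carrying the same driver.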